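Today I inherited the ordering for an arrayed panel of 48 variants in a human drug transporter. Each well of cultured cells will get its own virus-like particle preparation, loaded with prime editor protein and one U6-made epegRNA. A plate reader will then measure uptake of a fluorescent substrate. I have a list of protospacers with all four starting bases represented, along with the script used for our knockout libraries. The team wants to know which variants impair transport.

Ordinarily I would let the script prefix a G wherever one is missing, but that could make damaging variants look harmless through underediting. Particles bring little guide and nothing renews it. The overhang probably hinders loading, and some targets edit around three to five times less well. Since the penalty varies, I cannot correct for it with one factor afterward.

I will therefore fix spacer length at 20. Protospacers starting with G pass through untouched. The others keep their own first base, with a G-substituted alternative where the budget permits. I also need to inspect the adapters and backbone for a hidden G.

The evidence is too narrow to say which option suits each site. For several sites I will package native, substituted and extended guides together, then run replicate titrations at matched particle counts. After three days or so, I will compare clean edited reads as a share of all aligned reads at subsaturating doses.

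In the full panel, I will sequence sister wells before calling any variant neutral.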